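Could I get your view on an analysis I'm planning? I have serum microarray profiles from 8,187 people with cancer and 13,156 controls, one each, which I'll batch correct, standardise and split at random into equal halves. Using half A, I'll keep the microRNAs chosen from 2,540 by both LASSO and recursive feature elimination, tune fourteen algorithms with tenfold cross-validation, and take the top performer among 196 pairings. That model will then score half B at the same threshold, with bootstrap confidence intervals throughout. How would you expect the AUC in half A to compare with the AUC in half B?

My first thought is that half A does a lot of work: it selects the features, tunes the algorithms and picks the winner, so its AUC could be partly fitted noise. How much, though? Each half holds about 4,100 cancers and 6,600 controls. At that size, I estimate the standard error of an AUC at roughly 0.003 near 0.90, and 0.001 near 0.99. Even the best of 196 independent, equally good candidates would gain less than three standard errors by luck, and yours will be strongly correlated. Selecting features outside the cross-validation adds some optimism, but with thousands of cases, real signals should dominate the selection. A large drop would need a much smaller sample or very weak signal.

I also wonder about correcting and standardising before the split, since half B contributes to those parameters. Provided the correction doesn't use cancer labels, that leakage should be negligible. Any collection differences between cases and controls would be shared by both halves, so they would affect performance in a new cohort without opening a gap here.

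I would expect the two AUCs to be nearly identical, with half A perhaps higher by a few thousandths, up to roughly 0.01, and with overlapping intervals. Half B could even come out slightly ahead by chance. I'd use the cross-validated AUC for half A, since a flexible model rescoring its own training samples can approach 1 regardless, and report half B as the performance estimate for this population. The threshold affects sensitivity and specificity, but not AUC.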